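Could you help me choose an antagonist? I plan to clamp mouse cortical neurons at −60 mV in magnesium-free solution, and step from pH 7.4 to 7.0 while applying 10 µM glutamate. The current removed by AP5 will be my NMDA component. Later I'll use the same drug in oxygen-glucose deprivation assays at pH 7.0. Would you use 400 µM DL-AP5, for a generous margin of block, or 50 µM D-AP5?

You're defining a component by what a drug takes away. If the drug also adds to the signal elsewhere, that addition gets silently deducted from your answer. Fucoidan, used to block particle uptake receptors on macrophages, has this problem. At high doses without serum it can also promote particle uptake, nobody knows how, making the receptors seem unimportant.

Your pH step opens the acid-sensing channel ASIC1a alongside the NMDA receptors. If its current grows in the drug, your NMDA component will come out too small.

Take the 50 µM D-AP5. At 400 µM, DL-AP5 enlarges ASIC1a currents at pH 7.0 through its L-isomer, an action shared by glutamate, aspartate, NMDA and AMPA. Don't assume that a lower dose is inert. Match your solutions within 0.02 pH units after adding drugs.

For the deprivation assays, even blockers free of this action can raise extracellular glutamate and worsen ASIC-dependent death. To make a lack of protection interpretable, include vehicle and D-AP5 groups both with and without ASIC1a inhibition by 100 ng/mL psalmotoxin-1.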